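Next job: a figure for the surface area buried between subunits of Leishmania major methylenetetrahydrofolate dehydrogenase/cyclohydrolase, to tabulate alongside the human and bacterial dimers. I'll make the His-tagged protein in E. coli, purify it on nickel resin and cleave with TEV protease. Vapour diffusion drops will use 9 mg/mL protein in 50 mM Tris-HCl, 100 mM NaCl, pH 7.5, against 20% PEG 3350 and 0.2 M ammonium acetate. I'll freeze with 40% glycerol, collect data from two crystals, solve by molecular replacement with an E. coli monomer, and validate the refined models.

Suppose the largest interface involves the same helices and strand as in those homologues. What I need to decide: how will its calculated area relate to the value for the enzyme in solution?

The calculated area should be a good estimate of the area buried in the solution dimer, and can go in the table alongside the homologues.

The question with any crystal interface is whether packing created it. Here it is the largest contact and uses the same helices and strand as the established human and bacterial dimers, which lattice packing is very unlikely to reproduce by accident. Molecular replacement with a monomer does not impose that arrangement. The tag is cleaved, and the near-neutral PEG conditions are mild. Glycerol and cooling may shift peripheral side chains or tighten packing slightly, but should change an extensive interface by only a few percent, as a rough estimate.

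Generate the partner by crystal symmetry if necessary, remove waters and additives, and subtract the dimer's solvent-accessible area from the sum for the two separate subunits. Use the same program and 1.4 Å probe for every species, and state whether the figure is the total or per subunit. Report the mean of the two crystals, sensibly rounded.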